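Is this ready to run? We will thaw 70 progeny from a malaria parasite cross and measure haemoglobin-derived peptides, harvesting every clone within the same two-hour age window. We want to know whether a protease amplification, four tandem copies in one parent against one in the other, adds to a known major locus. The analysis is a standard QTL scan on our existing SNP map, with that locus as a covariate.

Differences in parasite stage are the usual worry with peptide levels, but your narrow harvest window takes care of them. I am more concerned that the scan treats a repeat as a fixed allele. An array can gain or lose units while the sequence on both sides passes down intact, so markers can be right about parentage and wrong about dose.

Your supposed four-copy class may include many clones with one or two. That would pull the estimate toward zero, even with the covariate, and you might discard a real contributor.

Add one measurement before you start. Save a pellet from every culture harvested, and determine its copy number by quantitative PCR, or by dividing deduplicated read depth across the repeat by that of single-copy flanks. Tabulate the counts against the major-locus allele, making sure that every available combination is phenotyped. Then fit peptide level to copies, major-locus genotype and their interaction, and report the dosage slope and confidence interval separately for each background.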